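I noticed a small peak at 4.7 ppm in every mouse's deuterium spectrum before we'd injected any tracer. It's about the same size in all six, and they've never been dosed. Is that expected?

Yes, that's expected. It's the natural deuterium in body water (HDO), which resonates at about 4.7 ppm. Only around 0.015% of hydrogen is deuterium, but tissue holds so much water that this amounts to roughly 10 to 13 mM. Mice drinking the same water should have almost identical levels, so six similar peaks suggest that your setup is reproducible.

The peak is also useful in several ways:

- It gives you an internal concentration reference. Scale each mouse's metabolite areas to its own pre-injection water area, allowing for the number of deuterons per molecule, label loss, and T1 saturation at short TR. Report the baseline concentration you assume.
- It anchors your chemical shift scale. If you give labelled glucose, look for glucose near 3.8 ppm, Glx near 2.4 ppm and lactate near 1.3 ppm.
- It checks the setup before you spend any tracer. If it's unusually weak or broad, revisit the coil position, tuning and shim.

Go ahead with dosing, and collect five to ten minutes of baseline per mouse with the same position and settings as the later scans. The peak will grow as the tracer is metabolised, so use only the pre-dose area as your reference. If you rescan a mouse within a week or two, its baseline may still be raised by leftover labelled water.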